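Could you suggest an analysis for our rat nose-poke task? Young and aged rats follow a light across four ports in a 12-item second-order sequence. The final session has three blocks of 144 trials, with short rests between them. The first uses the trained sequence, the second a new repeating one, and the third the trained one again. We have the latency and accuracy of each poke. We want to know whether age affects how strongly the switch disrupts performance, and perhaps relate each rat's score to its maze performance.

The most important thing is to separate the immediate disruption from what follows. People start adapting to a new sequence within two or three cycles and need a similar period to readjust to the old one. If rats do too, subtracting the outer blocks from the whole middle block shrinks the cost from both sides, and an age difference in flexibility could pass for a difference in learning.

1. Fix your windows before looking. Use trials 3 to 26 as the early window, since the first two targets cannot be predicted, and trials 121 to 144 as the late window.

2. Find each rat's median correct latency in every cycle, and plot each age group across all 36 cycles.

3. Calculate initial cost = early block 2 median − late block 1 median. If trained blocks show warm-up or rest effects, use early block 1 as the baseline.

4. Calculate adaptation = (early − late in block 2) − (early − late in block 1). The second term allows for ordinary drift within a block.

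5. Score recovery separately, for example as early minus late block 3. If you need that block to correct for drift across the session, drop its first three cycles.

6. Report the whole-block cost too. With comparable baselines, initial cost minus whole-block cost estimates how much pooling hid. If block 2 is flat, favour the whole-block score for its precision.

7. Check split-half reliability before correlating anything with maze performance, because 24-trial medians are noisy.

These windows are borrowed from limited human eye-movement evidence, so use your curves to judge whether the timing holds in rats. Adaptation could mean dropping old predictions rather than learning new ones. Nor is initial cost pure sequence knowledge, since a switch can slow responses whether or not the target was anticipated. Distinguishing strategies would require recording predictions, such as which port a rat approaches before the light appears.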